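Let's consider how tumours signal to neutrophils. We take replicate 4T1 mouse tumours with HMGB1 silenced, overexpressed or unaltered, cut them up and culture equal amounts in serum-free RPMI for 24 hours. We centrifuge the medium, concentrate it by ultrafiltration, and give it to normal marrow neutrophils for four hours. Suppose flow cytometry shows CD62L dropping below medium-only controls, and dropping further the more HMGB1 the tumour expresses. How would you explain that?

Neutrophils shed CD62L when activated, mainly through the protease ADAM17, and four hours is ample. HMGB1, at about 25 kDa, should be retained by a suitably low-cutoff filter and can signal through TLR2, TLR4 and RAGE, so I have a plausible route.

Could handling or dying neutrophils explain the loss? Both lower CD62L, but the medium-only cells share the handling, and four hours should cause little death. Concentrated endotoxin or general tissue debris could lower it relative to plain medium, but would have to track HMGB1 across replicate tumours to produce the ordering. That seems unlikely with equal tissue and identical processing.

Could HMGB1 act indirectly? The fragments contain host cells and release other activators, which HMGB1 expression might alter. That is plausible, but it changes the route while leaving the dependence on HMGB1 intact.

My explanation is that the tumours release soluble, HMGB1-dependent activity that activates neutrophils and makes them shed CD62L, most likely involving HMGB1 itself, whether secreted or leaked from cut tissue. To confirm direct action, I would deplete or neutralize HMGB1 in the medium and expect CD62L to be at least partly preserved. An ADAM17 inhibitor would confirm shedding.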